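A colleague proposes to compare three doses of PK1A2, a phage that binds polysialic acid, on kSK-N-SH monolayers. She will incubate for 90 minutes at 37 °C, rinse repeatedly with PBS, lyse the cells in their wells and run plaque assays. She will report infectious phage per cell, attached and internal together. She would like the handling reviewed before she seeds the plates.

A lysate's plaque count includes infectious phage from both the cell surface and the interior, because PK1A2 bound to polysialic acid stays on through ordinary rinses.

That causes trouble when the count is meant to represent entry alone. On kSK-N-SH cells, even cold acid leaves phage attached, and it changes cell morphology too. An internalization assay therefore needs two medium washes, three five-minute incubations with 1 mg/mL polysialic acid in medium at 37 °C, five PBS washes, and subtraction of the titer of matched, unlysed cells.

This plan, however, reports attached and internal phage together. Surface particles belong in the answer, and stripping them would discard part of what she is measuring. Only unbound phage has to go, so plain washing is right. She should proceed as follows:

1. Seed replicate wells evenly, with extra wells for cell counts and cell-free wells to measure phage retained by the plastic.
2. Add each dose in the same volume and incubate for the planned 90 minutes.
3. Remove the inoculum and rinse gently with PBS, treating all wells alike. Keep the last rinse to confirm that little free phage is being carried over.
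4. Lyse the cells in a known volume of a buffer that preserves infectivity, and collect the whole lysate.
5. Make serial dilutions and plate them on the bacterial host.
6. Calculate plaque-forming units per well as plaques × dilution factor × lysate volume ÷ plated volume.
7. Divide by the number of cells per well, and label the result as total cell-associated infectious phage per cell.

She needs neither a stripping step nor an unlysed subtraction. Approve the plan with its PBS rinses.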